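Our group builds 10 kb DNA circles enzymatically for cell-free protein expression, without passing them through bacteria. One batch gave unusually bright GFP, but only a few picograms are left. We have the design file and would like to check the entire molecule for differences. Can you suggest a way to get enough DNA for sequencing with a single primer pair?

Design an inward-pointing pair with separate binding sites and a total span of about 130 bp, then run a long PCR with PrimeSTAR GXL. Alongside the expected little fragment, you should get a 10.13 kb product, almost as readily as adjacent outward primers would give full length. Those would overwrite about 50 bases, whereas this product retains an interior copy of each site. Sequence the excised upper band, trim the terminal oligos and read each site from reads crossing its primer's 5′ boundary. Detecting changes there rests on geometry alone, so verify ambiguous bases independently.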